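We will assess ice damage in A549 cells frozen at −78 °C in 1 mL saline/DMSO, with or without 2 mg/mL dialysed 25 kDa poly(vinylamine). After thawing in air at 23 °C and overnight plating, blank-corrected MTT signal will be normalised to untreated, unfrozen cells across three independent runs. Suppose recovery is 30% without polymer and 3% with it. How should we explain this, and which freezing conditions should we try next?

The obvious reading is that the polymer made ice damage worse, cutting recovery tenfold, and that we should respond by changing the cooling or thawing rate. That requires the polymer to be harmless to cells that are never frozen, which our untreated reference does not test.

Here it is very unlikely to be harmless. Poly(vinylamine) carries a primary amine on every repeat unit and is strongly cationic at physiological pH. Like polyethylenimine, it binds and disrupts cell membranes. Polycations of this size commonly kill cultured cells at roughly tens of micrograms per millilitre, and we would be using 2,000 µg/mL, with no serum to bind any of it. Membrane damage can occur within minutes, so handling and slow thawing give ample exposure even if the cells are washed before plating. Dialysis removes small impurities but leaves the charged chains. Toxicity could therefore account for the whole fall from 30% to 3%, and it would repeat in all three runs.

We should first check the reagent's identity. The familiar inhibitor of ice recrystallisation is poly(vinyl alcohol), a neutral and generally well tolerated polymer whose name is easily confused with this one. If the amine was intended, we will expose unfrozen cells to roughly 0.002 to 2 mg/mL in the same saline/DMSO, matching contact time and plating, alongside a vehicle control. We expect little MTT signal at the top dose. Any further freezing should use a tolerated dose, with each frozen group normalised to its own identically treated unfrozen control.

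The result would most likely reflect direct killing by the polymer and would support no conclusion about its effect on ice. We will keep the freezing conditions as they are, run the unfrozen control, and switch to poly(vinyl alcohol) at about 1 mg/mL if the goal is protection.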